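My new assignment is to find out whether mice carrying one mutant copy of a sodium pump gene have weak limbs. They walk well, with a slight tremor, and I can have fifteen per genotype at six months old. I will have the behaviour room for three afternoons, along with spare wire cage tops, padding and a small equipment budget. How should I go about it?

My first thought is to time them upside down on a cage top. But that sets a goal and leaves the method open, and a system with a spare way to reach its goal can absorb considerable damage unseen. I remember that worms with a faulty egg-passing pouch can look fine until held still, possibly because crawling does some of the squeezing.

For my mice, the help would come from all those bars. Impaired animals can equal healthy times, probably by moving little and using hind paws and tail as hooks. Even a statistically tight match could leave me overlooking serious weakness.

So I'll film the cage-top test and score movement, paw hooking and tail wrapping. The budget goes on a 3 mm rod, 90 cm long, mounted 60 cm above padding. Over three trials of up to a minute, I'll record when each mouse falls and whether it hoists its hindquarters and travels. Reaching a post will count as success.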